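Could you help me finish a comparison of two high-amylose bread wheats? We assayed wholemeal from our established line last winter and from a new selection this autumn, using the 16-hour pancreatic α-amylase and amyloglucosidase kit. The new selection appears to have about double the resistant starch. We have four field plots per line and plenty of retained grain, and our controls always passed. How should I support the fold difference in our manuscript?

Start by looking up the lot numbers on the α-amylase bottles. Changing that reagent alone can double a wholemeal value while kit controls remain almost constant. If the lots differ or are unknown, even your ranking is unsettled.

1. Obtain two distinct α-amylase lots, each sufficient for the entire comparison, and keep all other reagents identical.
2. Mill retained grain from all eight plots in the same way, and measure moisture for dry-weight results.
3. Assay all plots together with the first lot, adding kit controls and stored normal and high-amylose reference wholemeals.
4. Repeat with the second lot. This is essential because flours respond unequally, so a clear gap with one lot can nearly vanish with another.
5. Calculate the ratio of line means and its confidence interval for each lot. If they disagree, publish both and limit your claim to what holds under each.

To explore a disagreement, test starch purified from the same grain with both lots. Matching starch results would implicate the flour matrix, but would neither replace your wholemeal values nor reveal which lot is right.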